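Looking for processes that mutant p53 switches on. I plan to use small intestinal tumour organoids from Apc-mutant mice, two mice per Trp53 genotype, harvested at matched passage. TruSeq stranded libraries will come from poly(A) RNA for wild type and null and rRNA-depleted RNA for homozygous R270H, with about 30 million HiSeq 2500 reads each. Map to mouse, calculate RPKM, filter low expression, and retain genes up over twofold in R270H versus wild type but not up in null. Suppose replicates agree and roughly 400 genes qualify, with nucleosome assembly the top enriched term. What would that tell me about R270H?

I first wonder whether noise could produce this list. Two mice per genotype and a twofold cutoff will admit some false positives, but with 30 million reads, an expression filter and agreeing replicates, random error is unlikely to give such a coherent top term. A systematic difference between libraries would, however, reproduce in both replicates.

Poly(A) selection was designed for ordinary messenger RNAs and relies on their having a tail. Do the transcripts behind nucleosome assembly have one? That category is dominated by replication-dependent histone genes, whose mRNAs mostly end in a stem-loop instead. They are abundant in proliferating tumour organoids, and they are retained by rRNA depletion but largely lost during poly(A) selection. I'd roughly expect differences of tenfold or more for many of them, far beyond your cutoff, across dozens of genes sharing the same annotation.

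Only R270H gets rRNA depletion, so these genes will look raised against wild type. The null shares the wild-type preparation, so they won't look raised there, and your filter will keep the artefact as mutant-specific. Other non-polyadenylated RNAs and intron-rich nascent transcripts can enter the list the same way. RPKM cannot repair this, and neither can batch correction, because R270H and library method are completely confounded. Mutant p53 could really affect chromatin or proliferation, but I'd expect this result even if it did nothing.

So the finding would tell you essentially nothing reliable about R270H: nucleosome assembly most likely reflects library preparation, and the rest of the 400 genes remain suspect even after removing histones. I'd prepare all three genotypes by one method, using rRNA depletion if histones interest you. If the libraries already exist, random-primed RT-qPCR for several histone transcripts on the original total RNA is a quick check, and remaking the two R270H libraries with poly(A) selection is the cheapest repair.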